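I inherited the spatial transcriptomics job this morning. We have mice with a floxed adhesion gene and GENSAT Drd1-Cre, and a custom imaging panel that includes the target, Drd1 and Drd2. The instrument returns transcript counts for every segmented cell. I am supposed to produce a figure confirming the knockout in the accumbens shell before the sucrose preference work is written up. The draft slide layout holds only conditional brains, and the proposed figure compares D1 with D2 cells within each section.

That comparison assumes the D2 cells are normal, and I can't assume that. This driver can strip a floxed gene's mRNA from most shell D2 neurons. Few adult neurons express both receptors, but that offers no protection, because deletion records any earlier Cre expression. If both populations have dropped, comparing them could make extensive loss look like a failed knockout.

First, and most important, I need a new layout. Cre-negative littermates and germline nulls go into the same run as the conditionals, with cells classified by Drd1 and Drd2 in all three.

Second, I'll get the actual probe coordinates. A set aimed at a short deletion may spill into retained exons and detect a truncated message. RT-PCR across the deletion will tell me whether one survives.

Third, I'll fix intensity and count thresholds using the control and null sections, then score with genotypes hidden. Accepting a single spot can make roughly a fifth of null cells positive, which I might mistake for surviving expression. If we can't get nulls, I'll have to say that this floor is unmeasured.

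Fourth, I'll take the positive fractions and compute retention = (conditional − null)/(control − null), once for D1 and once for D2. I can call the deletion selective if D1 is near zero and D2 is near 100%.

Fifth, if both fall, we can't pin any sucrose phenotype on D1 cells alone. Normal behavior in a Drd2-Cre knockout would argue that D2 loss is insufficient, but the effect could still require both losses. To test that, I'd propose deletion restricted to adult D1 cells, validated the same way.

I shouldn't prejudge our allele, since the evidence is limited to one gene's mRNA in one region. Nor would D2 loss prove developmental recombination, because indirect downregulation could look identical. I'll request the extra brains today.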